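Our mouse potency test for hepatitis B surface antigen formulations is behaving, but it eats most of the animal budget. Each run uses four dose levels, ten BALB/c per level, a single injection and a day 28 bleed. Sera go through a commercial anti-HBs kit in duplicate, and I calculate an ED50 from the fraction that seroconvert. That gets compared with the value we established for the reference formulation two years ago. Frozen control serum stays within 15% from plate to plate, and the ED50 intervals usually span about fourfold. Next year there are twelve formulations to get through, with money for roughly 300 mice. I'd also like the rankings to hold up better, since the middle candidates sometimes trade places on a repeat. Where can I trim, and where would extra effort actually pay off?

I'd switch from seroconversion to quantitative titers and run the reference concurrently. Yes/no scoring wastes information, and a historical ED50 ignores cohort variation. Your frozen control shows that the kit is steady, but can't show whether new mice respond like those two years ago. With fourfold intervals, middle candidates will swap by chance.

1. Reanalyze existing sera or data as log titers, to choose doses and check the group sizes below.
2. Test three doses on the rising response, with six mice each, and calculate parallel-line relative potency against that run's freshly immunized reference group. Two runs of six formulations plus reference use 252 mice.
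3. Spend 45 of the remaining 48 retesting the two candidates that matter most against the reference, at five mice per dose.
4. Randomize treatments across cages, keeping sex, age and supplier constant.

Run single wells if kit costs matter, diluting high sera into range, since mouse variation dominates. Treat candidates within about twofold as tied, and choose between them on stability or manufacturability.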